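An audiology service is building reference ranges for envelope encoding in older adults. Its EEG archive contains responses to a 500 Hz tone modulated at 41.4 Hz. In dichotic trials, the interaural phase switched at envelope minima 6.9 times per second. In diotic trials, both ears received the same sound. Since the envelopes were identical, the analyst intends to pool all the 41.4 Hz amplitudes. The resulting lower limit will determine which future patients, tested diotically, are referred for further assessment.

**Question 1. How could pooling change who is referred?**

It could set the limit too high and send healthy patients for assessment. Each switch evokes a nonsinusoidal waveform, and the sixth harmonic of that repeating waveform lies at 41.4 Hz. An envelope response A and a harmonic H, separated by phase φ, give a measured amplitude of sqrt(A² + H² + 2AH cos φ). Even a small H moves the result by about H cos φ. One might predict a drop, because isolated phase changes can suppress responses near 40 Hz. With periodic switching like this, however, expect a modest increase. Neither longer epochs nor more participants will remove the bias.

**Question 2. What should the analyst do with the archive?**

First, divide the recordings into epochs holding complete switching cycles. Ten seconds, containing 69 switches, gives whole periods at 6.9 Hz, and twenty also completes every left-right pair. Average the complex spectra before calculating amplitudes. Next, examine the entire harmonic series in each condition, particularly 34.5 and 48.3 Hz. Compare dichotic peaks there with the dichotic-minus-diotic difference at 41.4 Hz, since comparison with the whole envelope peak would make them look harmless. Similar sizes make overlap plausible, but do not justify subtracting magnitudes, which ignores phase. Build the range from diotic trials, and screen recordings by nonharmonic noise and the proportion of rejected epochs.

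**Question 3. How should a future protocol allow quality checks across conditions, and what remains uncertain?**

It should modulate at 82.8 Hz, where the switching harmonics should have faded, and collect separate reference ranges for that rate. It should also interleave diotic trials with phase jumps of equal size, identical in both ears, to match monaural effects.

Overlap has not been directly established as the cause of the increase, and side peaks might instead reflect a periodically varying envelope response. Other carriers, electrodes or age groups could behave differently, so the service should compare conditions on its own equipment. The expected rise does not apply to irregular switches.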